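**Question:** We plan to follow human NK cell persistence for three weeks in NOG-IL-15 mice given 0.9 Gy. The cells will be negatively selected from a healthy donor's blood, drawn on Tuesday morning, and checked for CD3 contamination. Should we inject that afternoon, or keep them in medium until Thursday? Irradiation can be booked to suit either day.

**Best answer:** Moving living cells into a new setting raises the question of what they bring from the old one, since earlier conditions can leave a lasting state. Cells raised on high glucose, for instance, show little peroxide-induced linking of the protein p53 even when treated in buffer, probably because their repair systems remain well fuelled.

With your mice, the history that matters is strong stimulation. NK cells expanded on feeders with IL-15 and IL-21 can cause sharp weight loss within two days, probably because they arrive highly activated. Those cells should spend their last two to four days without cytokines.

Yours come directly from healthy blood and have met neither feeders nor added cytokines. There is no culture-induced activation to wear off, so waiting gains nothing. Inject on Tuesday, with your normal welfare monitoring.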